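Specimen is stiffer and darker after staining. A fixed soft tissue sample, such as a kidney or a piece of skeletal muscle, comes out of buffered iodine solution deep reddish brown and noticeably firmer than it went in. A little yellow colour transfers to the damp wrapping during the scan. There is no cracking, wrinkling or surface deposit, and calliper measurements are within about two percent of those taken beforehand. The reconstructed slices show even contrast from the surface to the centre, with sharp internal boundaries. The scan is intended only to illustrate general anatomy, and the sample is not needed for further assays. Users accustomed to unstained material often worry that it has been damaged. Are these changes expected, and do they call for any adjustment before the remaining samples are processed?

Yes, these changes are expected, and you can process the remaining samples without adjustment. The reddish brown colour is iodine held in the tissue, and some firming normally accompanies staining. The yellow on the wrapping is just a little unbound iodine diffusing out.

A size difference of two percent is about the repeatability of callipers on soft tissue and is unimportant for illustrating anatomy. Even contrast to the centre and sharp boundaries show that the stain has penetrated fully.

For the remaining samples:

1. Keep the same concentration, staining time and ratio of solution to tissue, using fresh buffered stain protected from light. Only substantially thicker pieces should need longer, and a quick preview scan will reveal any unstained core.
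2. Rinse briefly and blot before mounting, since a long soak draws out contrast.
3. Keep using damp wrapping, inside a sealed tube, to prevent drying and keep iodine off the scanner.
4. Take any photographs of natural colour before staining.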